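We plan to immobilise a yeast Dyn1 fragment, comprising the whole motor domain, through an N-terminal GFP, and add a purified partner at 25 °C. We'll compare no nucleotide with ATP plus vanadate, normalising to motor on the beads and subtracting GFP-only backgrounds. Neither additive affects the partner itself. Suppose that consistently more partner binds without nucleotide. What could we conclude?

You are assigning a state to an engineered fragment, which can mislead when the engineering itself dictates the state. That happens when regulatory helices are cut and fixed to a scaffold. Dyn1 3015–3309 on seryl-tRNA synthetase, for instance, behaves as the weak register and can obscure a partner, which is why short strong-state constructs use the 3097–3220 graft or cross-linked 3019–3309.

For that problem to arise, there must be an artificial junction in the stalk. Yours runs unbroken into its own motor ring, so nucleotide controls it normally. No nucleotide gives the strong microtubule-binding state, and ATP plus vanadate gives the weak one. Run the comparison as planned, and take that result as evidence that your partner prefers the motor in its nucleotide-free, strong-binding state.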